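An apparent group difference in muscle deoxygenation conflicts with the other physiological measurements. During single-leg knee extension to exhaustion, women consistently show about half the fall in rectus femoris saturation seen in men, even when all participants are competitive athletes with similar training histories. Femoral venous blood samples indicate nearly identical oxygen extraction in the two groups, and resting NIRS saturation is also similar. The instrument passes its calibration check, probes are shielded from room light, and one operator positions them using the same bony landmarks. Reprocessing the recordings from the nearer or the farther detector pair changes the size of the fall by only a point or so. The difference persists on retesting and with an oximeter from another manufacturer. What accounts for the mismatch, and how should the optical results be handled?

The likeliest cause is thicker subcutaneous fat over the women's rectus femoris. The sex difference at the front of the thigh persists in trained athletes, and a few millimetres matter. Fat stays well saturated during exercise, so it dilutes the muscle's fall while leaving resting values similar. A second oximeter shares that limitation, and switching detector pairs does not exclude it. Using the slope of the signal against distance cancels thin absorbers such as skin pigment, but fat fills part of the volume both pairs sample and can blunt them similarly.

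Measure skin-to-muscle thickness in everyone by ultrasound at the exact probe site, or use half a skinfold as a rougher estimate. You can do this retrospectively if body composition has been stable. For each pair, plot the saturation fall against thickness and see whether men and women lie on the same downward curve. If they do, and the sex effect disappears where thicknesses overlap, the difference is very probably optical. With little overlap, statistical adjustment cannot reliably separate sex from fat, and you will need some thickness-matched participants.

If your instrument gives absolute total haemoglobin, compare that between pairs too. Muscle holds more than fat, so a higher value from the farther pair suggests layering even when saturations agree.

For new recordings, add a physiological calibration. Inflate a thigh cuff above arterial occlusion pressure, typically 250 to 300 mmHg, until saturation plateaus, usually after five minutes or somewhat longer. Express the exercise response as a percentage of the range between that minimum and the reperfusion peak. A published thickness correction is an alternative for existing data if it was derived for your type of instrument and variable. Neither rescues recordings where fat approaches half the source-detector spacing, so set an exclusion limit, or use substantially wider spacing or a leaner site and recheck the dependence on thickness.

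If a difference survives these checks, consider a real regional difference in recruitment or perfusion, because femoral venous blood mixes drainage from the whole leg. Recording from vastus lateralis as well, with EMG, would help test that.

Until then, give the venous measurements priority for conclusions about extraction. Report the raw NIRS values as probably confounded by adipose thickness, and don't present them as evidence that women's muscles extract less oxygen.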